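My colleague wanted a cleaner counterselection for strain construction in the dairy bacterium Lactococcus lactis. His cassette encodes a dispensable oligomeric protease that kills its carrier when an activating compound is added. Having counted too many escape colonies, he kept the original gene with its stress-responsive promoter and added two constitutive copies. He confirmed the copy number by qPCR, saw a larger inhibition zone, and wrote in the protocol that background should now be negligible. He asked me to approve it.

Neither check supports that claim. A missense mutation in one copy can yield poorly assembling subunits that sequester the healthy ones, leaving escape as common as before. Copy number also misses any induction of the stress promoter, which could let the original gene dominate production and give the most resistant escapers.

He should compare protease levels from both cassettes with and without compound, then plate independent cultures side by side and divide colonies by cells plated. Support from other systems is thin, but until those counts show improvement, the protocol should assume the old background.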